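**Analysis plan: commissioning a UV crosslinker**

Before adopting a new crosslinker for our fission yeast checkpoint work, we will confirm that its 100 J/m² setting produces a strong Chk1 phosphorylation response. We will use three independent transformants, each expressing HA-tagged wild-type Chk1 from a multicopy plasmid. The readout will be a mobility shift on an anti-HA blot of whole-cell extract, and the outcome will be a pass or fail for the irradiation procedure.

**Choice of assay.** A shift blot can mislead when a multicopy Chk1 mutant fails to shift and is declared unphosphorylated. Such a mutant needs immunoprecipitation and a phospho-S345 blot before it is scored. Every transformant here expresses wild-type Chk1, whose strong damage response gives a visible shift even with multicopy expression. We will therefore use the direct blot and save the extract and antibody.

**Procedure.**

1. Grow each transformant to mid-log phase in medium that selects for the plasmid.
2. Divide each culture in two. Expose one half in a thin, uncovered layer to 100 J/m², and handle the other identically with the lamps off.
3. Return both halves to growth medium for the laboratory's usual response interval, keeping the timing the same for all samples.
4. Harvest the cells, prepare cold whole-cell extracts with phosphatase inhibitors, and measure their protein concentrations.
5. Boil equal amounts of protein in Laemmli buffer. Load each untreated sample beside its irradiated partner on an 8% gel, and run it far enough to separate closely spaced Chk1 bands.
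6. Transfer, probe for HA, and record an exposure in which the main band is not saturated.

**Scoring.** A pair is usable if Chk1 is readily visible in both lanes at similar levels. It is positive if irradiation clearly induces a slower-migrating band. Unusable pairs will be prepared again.

**Decision.** If a usable pair does not shift, we will check the lamp output, sample handling and gel resolution, correct any fault, and repeat the exposure. If all three transformants show a clear damage-induced shift, we will record the response as confirmed and put the crosslinker into routine use on that evidence.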